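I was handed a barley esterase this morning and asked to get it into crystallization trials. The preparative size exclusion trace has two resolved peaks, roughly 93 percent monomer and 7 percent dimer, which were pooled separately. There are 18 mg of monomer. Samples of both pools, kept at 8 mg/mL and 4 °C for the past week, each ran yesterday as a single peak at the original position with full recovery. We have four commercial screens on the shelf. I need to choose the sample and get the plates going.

Is there any reason not to take the big peak? There would be if monomer and dimer were slowly exchanging. Then an early trace could understate the dimer, which might overtake the monomer after a few days in the cold. I would age part of the preparation, separate it again and screen both forms straight off the column, since only one might crystallize, and only while fresh.

Yesterday's runs settle that. The monomer spent a week cold and concentrated without making dimer, and the dimer released no monomer. Recovery was complete, so nothing was hidden by precipitation. These forms are not interconverting on any timescale that matters for setting trays. Ageing would supply no extra dimer, and another preparative run would just cost protein. I will use the monomer in the ordinary way.

1. I will check the pool by SDS-PAGE for purity and the expected size.
2. I will concentrate what I need to about 10 mg/mL, measuring A280 against the buffer and using the calculated extinction coefficient.
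3. I will spin it for ten minutes at about 15,000 g and 4 °C, then take the supernatant.
4. I will set all four 96-condition screens as sitting drops at 20 °C, with 200 nL of protein and 200 nL of reservoir. That takes about 77 µL, so 120 µL should cover dispensing losses.
5. I will flash-freeze the remaining monomer in small aliquots and freeze the dimer separately as a fallback.
6. I will record the batch, concentration and date, then inspect the drops today, on days one, three and seven, and weekly afterwards. The plates will stay for months.
7. If nearly all drops remain clear, I will raise the protein concentration, and if most precipitate heavily, I will lower it. Any hit gets a grid of pH against precipitant.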